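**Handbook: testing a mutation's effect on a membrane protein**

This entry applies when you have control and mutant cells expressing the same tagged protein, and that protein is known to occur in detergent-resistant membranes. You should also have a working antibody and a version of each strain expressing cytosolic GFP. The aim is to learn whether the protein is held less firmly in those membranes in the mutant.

The customary test uses Triton at 4°C and 37°C, but it can make very different strains look alike. Weak association may survive the cold, and even strong association fails in the warmth. Make the comparison at a temperature between them.

1. **Choose that temperature using control cells.** This matters most. Pilot several settings around 20°C and take the one where the protein is just beginning to dissolve, so weaker association will give way. Support for 20°C itself is limited. Fix temperature and timing before comparing strains.
2. Prepare reporter and GFP cells of each strain for 4°C, the chosen temperature and 37°C. The extremes serve as checks.
3. Resuspend washed, mid-log cells at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS. Equilibrate the buffer beforehand so extraction starts at the intended temperature.
4. Incubate for 10 minutes. Use a controlled block for the middle condition, where drift can alter the outcome.
5. Spin at 1,000 × g for 5 minutes. Keep the supernatant, and resuspend the pellet in 150 µL of extraction buffer to match volumes.
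6. Spin the supernatant at 17,000 × g for 10 minutes at its extraction temperature to remove remaining insoluble material.
7. Add 50 µL of 4× sample buffer per fraction, denature at 95°C for 5 minutes, and blot 35 µL.
8. Check the controls. Reporter in control cells should pellet cold and dissolve warm. Persistent insolubility suggests aggregation or cytoskeletal binding, making the assay unsuitable. Pelleted GFP suggests incomplete lysis or carryover.
9. Divide pellet by soluble signal after subtracting background. Compare strains at the middle temperature by Welch's t-test, with at least three biological replicates.

A shift confined to that temperature means association is weakened but still present. Altered lipids, anchoring proteins or acylation could each explain it. Confirm membrane localization by microscopy, and treat detergent resistance as indirect evidence about rafts.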